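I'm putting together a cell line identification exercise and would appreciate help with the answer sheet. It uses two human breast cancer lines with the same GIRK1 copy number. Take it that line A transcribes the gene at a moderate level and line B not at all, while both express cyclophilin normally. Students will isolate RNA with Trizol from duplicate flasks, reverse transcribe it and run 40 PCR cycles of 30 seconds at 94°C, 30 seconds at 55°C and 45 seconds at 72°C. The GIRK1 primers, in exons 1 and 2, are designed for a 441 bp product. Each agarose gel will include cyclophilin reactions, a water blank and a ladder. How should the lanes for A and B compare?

Line A should give a clear GIRK1 band at 441 bp in both duplicates, and line B should give no band at that position. Both lines should show cyclophilin bands of similar strength, confirming that B's RNA and reverse transcription were sound. The water blank should be empty, apart from any faint primer dimer near the bottom of the gel.

Trizol preparations often carry a little genomic DNA, and since both lines have the gene, you might wonder whether 40 cycles would bring up a band in B. However, the primers sit in different exons, so the genomic product would have to include the intervening intron, which is several kilobases long. A 45-second extension with ordinary Taq copies roughly a kilobase, so that product will not accumulate, and it would not run at 441 bp in any case. Only cDNA from spliced message gives the expected size.

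For the answer sheet, the sample positive for both GIRK1 and cyclophilin is A, and the sample positive for cyclophilin alone is B.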